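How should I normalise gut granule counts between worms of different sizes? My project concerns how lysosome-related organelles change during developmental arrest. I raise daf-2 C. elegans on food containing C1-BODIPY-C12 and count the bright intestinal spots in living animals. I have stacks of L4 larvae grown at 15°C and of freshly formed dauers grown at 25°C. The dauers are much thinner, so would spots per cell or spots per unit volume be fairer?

Neither denominator will help yet, because you are probably counting different organelles. This dye's brightest targets are gut granules at L4, but mainly lipid droplets in fresh daf-2 dauers. Your dauer counts would therefore largely reflect fat stores.

Image daf-2; glo-4 dauers, which lack gut granules, alongside daf-2 dauers, matching age, labelling and exposure. If the spots look much the same, granules contribute little, and you need an independent granule marker for your project. If the spots disappear, your granule assignment is supported. A control performed at L4 cannot settle this.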